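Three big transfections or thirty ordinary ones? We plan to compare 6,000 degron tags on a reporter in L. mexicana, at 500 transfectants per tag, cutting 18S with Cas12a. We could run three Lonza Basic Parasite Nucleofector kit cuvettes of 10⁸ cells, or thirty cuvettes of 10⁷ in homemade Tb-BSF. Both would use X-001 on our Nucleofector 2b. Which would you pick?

Best answer. Your options have equal inputs but use different procedures. Yield is input multiplied by success rate, so repeating a weaker procedure catches up only if the repeats make up the whole difference in rate.

Both routes consume 3×10⁸ cells, but Tb-BSF is about 20-fold less efficient, even on that program. This is an empirical finding with no established explanation. Thirty cuvettes would give around 30 transfectants per tag, leaving your stability estimates much noisier than planned.

Take the kit, which together with cutting gives one transfectant per 70–100 cells. Suspend each 10⁸ cells in 100 µL of its reagent, add 10 µg each of donor and crRNA template in 20 µL, and use the supplied cuvettes. Three should just reach your three million, so order six and check one by limiting dilution first.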